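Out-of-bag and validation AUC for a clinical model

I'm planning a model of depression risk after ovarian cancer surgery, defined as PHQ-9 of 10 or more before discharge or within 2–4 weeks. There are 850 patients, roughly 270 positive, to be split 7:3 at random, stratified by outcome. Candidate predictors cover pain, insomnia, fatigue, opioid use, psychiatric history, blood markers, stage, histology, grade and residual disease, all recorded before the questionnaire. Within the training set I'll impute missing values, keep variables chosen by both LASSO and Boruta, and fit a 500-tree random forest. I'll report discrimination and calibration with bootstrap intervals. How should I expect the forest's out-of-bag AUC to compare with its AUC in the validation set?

Following the patients through, I get about 595 in training, with 189 positive, and 255 in validation, with 81 positive. Each training patient is scored by roughly 184 trees that never saw them. However, their outcome has already helped choose the variables, so the out-of-bag estimate is slightly contaminated. That would matter greatly with thousands of noise candidates, but with a modest clinical list and this many events, I estimate roughly 0.01–0.02 of optimism. Imputation should add little, provided it excludes the outcome and is applied unchanged to the validation set.

What gets left behind at selection? Requiring both LASSO and Boruta could drop stage or residual disease. Those would need substantial information beyond symptoms and psychiatric history to matter, which seems unlikely, and any loss would lower both AUCs together.

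At the final step, both sets come from the same population, and the validation AUC has a standard error of roughly 0.03, larger than the likely bias.

I therefore expect the two AUCs to be similar, usually within about 0.05, with out-of-bag perhaps marginally higher on average. Either could come out ahead in this split, and I would report the validation AUC as the main internal estimate.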